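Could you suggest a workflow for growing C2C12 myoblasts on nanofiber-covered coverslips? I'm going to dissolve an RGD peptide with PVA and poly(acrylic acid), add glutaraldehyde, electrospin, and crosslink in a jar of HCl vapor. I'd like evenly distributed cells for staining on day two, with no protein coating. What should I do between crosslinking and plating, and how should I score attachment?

Move the cured membranes directly into 1 M NaOH and leave them for 12 hours at room temperature. This matters most, so don't soak them in water beforehand. In water the peptide slowly washes out, and cells bunch up or come off even though the fibers appear undamaged. NaOH keeps it in the membrane without a coupling step. How it does so is unknown, so avoid describing the peptide as covalently bound.

Afterward, wash with changes of culture medium until the medium keeps its normal pH.

For your first plating, prepare membranes with and without RGD, and give half of each kind water in place of NaOH. Match their final pH. Let the myoblasts attach for a few hours, shake for 10 minutes at 50 rpm, and score the cells remaining, as static counts may look alike. Expect less clumping, though perhaps less spreading than fibronectin would give. If the gain appears only where RGD and NaOH are combined, use that preparation for your staining.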